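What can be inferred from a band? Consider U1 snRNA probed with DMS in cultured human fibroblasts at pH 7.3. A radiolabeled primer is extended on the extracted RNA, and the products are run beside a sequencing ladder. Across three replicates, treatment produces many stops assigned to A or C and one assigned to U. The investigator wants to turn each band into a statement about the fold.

A stop arises where DMS methylation blocks reverse transcriptase. Roughly, signal above background = accessibility × intrinsic reactivity. Ordinary U barely reacts at neutral pH, so a strong band implies either an unusual environment or a different base. Pseudouridine appears more reactive, yet the ladder reads it as U. Separating these explanations therefore requires measuring identity independently.

Keep the band in the profile, treat denatured, DMS-free RNA with the carbodiimide CMCT, and reverse ordinary adducts with alkali. A surviving CMCT-dependent stop indicates pseudouridine. Evidence for the DMS link is sparse and mixed, so run this check before invoking folding.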